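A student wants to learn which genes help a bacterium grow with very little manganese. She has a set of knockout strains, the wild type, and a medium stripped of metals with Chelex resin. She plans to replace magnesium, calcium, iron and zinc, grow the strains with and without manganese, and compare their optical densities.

**1. What could she miss?**

She could miss sensitive mutants, because even 1 µM iron can restore their growth. Evidence for this is narrow, so she should check her own organism.

**2. How should she grow the strains?**

She should preculture and screen without manganese, iron or zinc, then add each back separately at 1 µM. Mutants that manganese rescues stay candidates, even if iron also works.

**3. Does that establish manganese specificity?**

No, because several metals are missing. She should test independently whether calprotectin, a metal-binding protein, produces the defect while a variant unable to bind manganese does not.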